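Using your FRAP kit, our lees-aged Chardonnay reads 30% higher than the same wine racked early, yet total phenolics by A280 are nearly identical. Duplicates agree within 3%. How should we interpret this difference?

My best bet is that the higher reading comes from something other than extra phenolics. A 30% gap is well beyond your duplicate scatter, although you would need separate barrels or tanks to attribute it confidently to the lees.

Check sulfur dioxide first. Sulfite responds in FRAP while adding little at 280 nm, and the two lots could easily differ, because lees consume oxygen and racking introduces it. Any added ascorbic acid will also respond strongly, so compare the cellar records.

The next possibility is better preserved phenolics. Oxidised phenolics still absorb at 280 nm but lose reducing activity, so equal A280 readings can hide a real difference. Lees also release glutathione and other thiols. These react weakly in FRAP alone but can inflate the reading when phenolics are present, so part of the gap could be assay bias, though how much at wine thiol levels is uncertain.

To separate these, measure free and total SO2 on freshly opened samples, then bring the lower wine up to the same free SO2 and repeat the assay. Alternatively, treat an aliquot of each with acetaldehyde at about 0.5 to 1 g/L for 30 minutes to bind free sulfite, and include an acetaldehyde blank. If the gap closes, sulfite was probably responsible. If it persists, compare the SO2-matched wines by CUPRAC, a copper reduction assay in which thiols and phenolics simply add. A much smaller gap there suggests thiol bias, which you can check by measuring glutathione, topping up the lower wine to match and repeating FRAP. If both assays show the gap and the early-racked wine is browner at 420 nm, protection of phenolics is the likely explanation. HPLC for caftaric acid and catechin would be the next step if you need firmer evidence.

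For the rerun, centrifuge both wines for five minutes at about 10,000 g, since yeast haze adds apparent absorbance. Test two dilutions, such as fivefold and tenfold, with sample blanks, and read everything at the same incubation time because the colour keeps developing.

For now, report it as a 30% higher FRAP value at similar A280. That alone doesn't establish better resistance to oxidation in bottle.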